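Dear colleague,

Anyone pelleting yeast stress granules would assume that, if the standard markers come down, the other residents have come down too. But a protein that visibly clusters in mildly heated cells can stay in the supernatant, probably because its attachment fails when the cells are broken. Robust components tell us little about what a procedure does to delicate ones. That brings me to your plan.

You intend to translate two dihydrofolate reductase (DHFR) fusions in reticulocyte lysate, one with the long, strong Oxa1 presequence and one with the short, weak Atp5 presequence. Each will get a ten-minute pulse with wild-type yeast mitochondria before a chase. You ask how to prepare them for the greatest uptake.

Between translation and import, any processing could detach whatever is loosely bound to your proteins. The tempting step is ammonium sulfate precipitation followed by 8 M urea, to unfold DHFR. It would be your counterpart of breaking the cells, with lysate targeting factors as the easily lost residents. Atp5-DHFR could reassure you falsely, as the markers do, because it happens to import better afterwards. You might then dismiss Oxa1 as a mediocre signal.

In fact, that treatment lowers Oxa1-DHFR import, probably because strong presequences recruit helpers that denaturation removes. You needn't stabilise them, as granule workers do by crosslinking, since you can simply skip the step. Keep Oxa1-DHFR in undiluted lysate and add it last, mixing immediately, to mitochondria warmed for ten minutes at 30°C with 2 mM ATP and 2 mM NADH. Save urea for Atp5-DHFR, once a split translation confirms that it gives more protease-protected mature protein under your conditions.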